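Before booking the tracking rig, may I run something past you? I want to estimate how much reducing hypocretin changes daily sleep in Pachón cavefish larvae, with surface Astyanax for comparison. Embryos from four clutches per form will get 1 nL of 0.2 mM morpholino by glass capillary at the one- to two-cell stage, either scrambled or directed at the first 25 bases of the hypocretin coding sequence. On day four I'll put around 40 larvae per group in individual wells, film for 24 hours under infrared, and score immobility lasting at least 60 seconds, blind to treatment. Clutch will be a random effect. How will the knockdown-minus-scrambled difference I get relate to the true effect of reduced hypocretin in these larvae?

I want to work out what the scrambled group actually cancels. Both groups get the same puncture, volume and morpholino chemistry, and come from the same clutches. Some embryos will die, but deaths from injection should fall similarly on both. To distort the comparison, losses would need to differ substantially between treatments and select for sleep tendency. Hypocretin is not expected to be essential for early survival, so I doubt that happens, and survival counts would reveal it.

Sequence-specific toxicity would not cancel, and a sluggish larva could be scored as sleeping. I calculate a dose of 0.2 pmol, roughly 1.7 ng, which is modest for a fish embryo. To accumulate hours of extra immobility through illness, larvae would probably also show slower swimming while awake, poor swim bladder inflation or abnormal shape. The recordings let me look for much of that. I can't exclude a subtle off-target contribution with one morpholino, but I have no particular reason to expect it to dominate.

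Then I wonder whether knockdown lasts through days four to five. Morpholinos are chemically stable but become diluted with growth, so suppression will probably be partial. That would matter if I wanted the effect of complete loss. The question here concerns reduced hypocretin in these larvae, and partial suppression provides that, although a small response would not show that hypocretin is unimportant.

I expect the knockdown-minus-scrambled difference to be a reasonable estimate of the effect of the reduction achieved, probably smaller than the effect of eliminating hypocretin. The likeliest result is more sleep in Pachón, with a smaller change in surface larvae, which already sleep more. I would book the rig, report survival and waking speed alongside sleep, and compare the forms through the treatment-by-form interaction.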